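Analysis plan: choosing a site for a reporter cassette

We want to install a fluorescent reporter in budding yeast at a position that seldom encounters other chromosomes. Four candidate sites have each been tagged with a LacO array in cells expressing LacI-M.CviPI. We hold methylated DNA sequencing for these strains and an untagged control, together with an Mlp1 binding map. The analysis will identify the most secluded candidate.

Before ranking sites, we will measure from each array to the nearest Mlp1 peak in either direction. Simply choosing the lowest contact count could reward proximity to a nuclear pore anchor. Arrays within about 3 kb of one detect at least several-fold fewer distant partners, probably because their motion is restricted, even when local labeling looks normal. Any such candidate will be marked unresolved and remapped with its array 7–9 kb from the closest peak. We will call its neighborhood secluded only if the count stays low, and will list anchor distances beside all counts.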